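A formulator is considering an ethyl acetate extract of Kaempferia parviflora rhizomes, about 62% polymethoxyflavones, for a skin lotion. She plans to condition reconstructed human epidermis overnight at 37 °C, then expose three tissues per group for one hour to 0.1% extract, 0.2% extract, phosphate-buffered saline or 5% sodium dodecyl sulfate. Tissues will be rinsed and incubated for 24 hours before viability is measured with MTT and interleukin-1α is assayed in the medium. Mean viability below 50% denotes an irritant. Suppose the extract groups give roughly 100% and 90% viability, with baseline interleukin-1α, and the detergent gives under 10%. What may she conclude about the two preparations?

Your viability figures are ratios to the saline tissues, so it matters what else the treated tissues carry into the assay. Retained extract could add colour or reduce MTT directly, and that error wouldn't cancel, because neither control contains extract. To hide an irritant, though, it would have to supply more than 40 to 50% of the signal from a healthy tissue.

That is unlikely here. Polymethoxyflavones largely lack the free phenolic hydroxyls that make flavonoids such as quercetin good MTT reducers, and they absorb in the ultraviolet, far from 570 nm. The rhizome's purple anthocyanins extract poorly into ethyl acetate. The other 38% could contain some reductants, but a dose of roughly 30 µL at 0.2% delivers only about 60 µg of total extract, and rinsing and a day's incubation leave just a fraction of that. Baseline interleukin-1α also argues independently against concealed damage, since injured keratinocytes release it. An extract-treated killed tissue would measure any residual contribution, but I'd expect it to be small.

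The other difference is the vehicle, since these flavones dissolve poorly in water. Any cosolvent would be missing from the saline control, but its likely effect is extra toxicity, and you see almost none. A lotion could deliver more flavone into the skin, which limits extrapolation without undermining this comparison.

You may conclude that both the 0.1% and 0.2% preparations are non-irritant in this model under the conditions tested. Both are far above the 50% cutoff, the cytokine result agrees, and the detergent shows that the tissues respond to an irritant. The drop from 100% to 90% is too small to establish a dose effect. This supports taking either concentration forward, with the finished lotion tested in its own right and sensitisation assessed separately.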